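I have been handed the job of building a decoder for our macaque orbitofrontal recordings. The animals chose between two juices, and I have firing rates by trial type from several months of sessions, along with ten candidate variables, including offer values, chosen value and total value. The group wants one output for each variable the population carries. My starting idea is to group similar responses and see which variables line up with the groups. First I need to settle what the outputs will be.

I should fix the number of outputs separately from choosing them. Maximising adjusted mutual information (AMI) between response clusters and nearest-variable assignments tends to undercount, probably because correlated variables and shifting preferences merge clusters. My decoder could lose about half its outputs, though evidence for that size is thin. I will count by regression, adding variables while each explains at least another 5% of responses, then take the subset with the best AMI at that size. Simulating known variables with our correlations, noise and session drift will show how many clustering misses.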